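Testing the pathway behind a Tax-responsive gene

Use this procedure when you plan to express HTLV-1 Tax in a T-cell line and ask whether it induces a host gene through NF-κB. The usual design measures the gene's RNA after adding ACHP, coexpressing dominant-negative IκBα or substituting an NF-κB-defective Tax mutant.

1. Save protein from every RNA harvest. NF-κB stabilizes Tax, and all three interventions deplete it in Jurkat cells, even with an NF-κB-independent promoter and little mRNA change. Their agreement therefore cannot establish the pathway.
2. Blot Tax in the linear range, with a loading control, in three independent experiments. Findings vary among labs, so we need our own. Confirm blockade and viability too.
3. Interpret normally if Tax is readily detected and equals its control, since there is no depletion to account for.
4. If Tax and induction both drop, try titrating wild-type plasmid downward in uninhibited cells at constant total DNA. This proposed control estimates what Tax loss alone would do.
5. Verify similar percentages of Tax-positive cells, because blots report averages, and plot induction against measured Tax.
6. Report a sample well below the curve as support for a further NF-κB role, without excluding stress, off-target effects or other mutant defects. If it lies on the curve, or matched Tax barely induces the gene, report that reduced signaling, reduced Tax or both could be responsible.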